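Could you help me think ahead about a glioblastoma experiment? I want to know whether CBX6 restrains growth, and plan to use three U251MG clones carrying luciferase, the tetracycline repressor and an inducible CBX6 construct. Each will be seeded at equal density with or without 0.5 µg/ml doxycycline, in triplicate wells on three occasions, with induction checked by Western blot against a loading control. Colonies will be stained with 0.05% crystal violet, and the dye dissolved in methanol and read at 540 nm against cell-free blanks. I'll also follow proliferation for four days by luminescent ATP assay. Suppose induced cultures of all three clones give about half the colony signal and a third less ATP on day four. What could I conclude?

Both signals begin as cells, so the first question is what else could reduce their number. Induced wells receive doxycycline as well as CBX6, and doxycycline can inhibit mitochondrial translation and slow growth. Three clones would not expose this, since all share the drug. However, it would have to remove a third of the cells' ATP signal in four days. Substantial inhibition usually takes several micrograms per millilitre or more, so at 0.5 µg/ml a small contribution is plausible but the whole effect is unlikely.

From cells to numbers, ATP is released by lysis and converted to light. The clones' own luciferase could add light, but it is present in both arms and should be minor beside the reagent's excess enzyme. ATP per cell could also change, but crystal violet reports attached biomass independently of ATP. Unbound dye and detached cells leave in the washes, bound dye passes into methanol, and blanks account for dye on the plastic. That reading combines colony number and size. A third less signal after four days corresponds to roughly 0.6 fewer doublings, which is compatible with a larger deficit over a longer colony assay.

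With induction confirmed, the reasonable conclusion is that raising CBX6 restrains growth and colony output in U251MG cells. Treating repressor-only cells with the same doxycycline dose would cheaply confirm that the drug contributes little. The result does not distinguish slower division from increased death, and showing that endogenous CBX6 restrains growth would require depleting it.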